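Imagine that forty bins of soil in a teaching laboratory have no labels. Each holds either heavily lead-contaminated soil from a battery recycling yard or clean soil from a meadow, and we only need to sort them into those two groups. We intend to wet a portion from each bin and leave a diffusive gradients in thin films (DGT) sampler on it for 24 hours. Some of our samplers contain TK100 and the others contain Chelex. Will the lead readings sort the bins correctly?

These resins do disagree in heavily contaminated soil, where TK100 gives about three to ten times as much Pb. That can turn apparently limited resupply into apparently strong resupply, so such work starts with Chelex, and both resins are tested in a known Pb solution before a gap is pinned on TK100. Whether it can put a bin in the wrong group follows from how the reading is made.

1. Lead crosses a diffusion layer of thickness Δg and binds to the resin. Assuming steady diffusion and negligible dissolved Pb at the resin, the flux is Dc/Δg, where D is the diffusion coefficient and c is the concentration at the sampler face.

2. Over a window of area A and a time t, the bound mass is therefore m = DcAt/Δg.

3. To find m, elute Chelex for 24 hours in 10 mL of 1 M HNO3. Elute TK100 successively in 10 mL each of 0.01 M HCl for 1 hour, 2 M HCl for 24 hours and 6 M HCl for 24 hours, measuring the last fraction.

4. Convert the eluate concentration with m = ce(Vlayer + Veluate)/fe, using the resin layer and eluate volumes. The recovery fe is 0.95 for Chelex and 0.56 for that TK100 fraction.

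5. Rearranging step 2 gives the reading, cDGT = mΔg/(DAt).

6. In heavily contaminated soil, both resins give tens to hundreds of µg/L. In clean soil, both collect too little Pb to quantify. Changing resin thus moves a contaminated reading within the high group, but never close to the clean one.

Because every bin is one of these two extremes, and only its group is wanted, the disagreement cannot change the answer. Use whichever sampler is to hand, label the bins reading tens of µg/L or more as yard soil, and label the unquantifiable ones as meadow soil.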